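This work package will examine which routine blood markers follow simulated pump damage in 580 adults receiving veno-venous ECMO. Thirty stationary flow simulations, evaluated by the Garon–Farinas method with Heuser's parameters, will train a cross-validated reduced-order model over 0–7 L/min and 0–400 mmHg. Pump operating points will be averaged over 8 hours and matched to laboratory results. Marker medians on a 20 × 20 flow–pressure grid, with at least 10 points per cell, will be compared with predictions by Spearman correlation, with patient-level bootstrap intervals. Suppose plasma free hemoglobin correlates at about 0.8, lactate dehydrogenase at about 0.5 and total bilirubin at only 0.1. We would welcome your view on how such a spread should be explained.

The spread is best explained by how directly and specifically each marker reflects red cell damage in the pump.

Plasma free hemoglobin is released immediately on rupture and is the quantity the damage model describes, so it should correlate best. Lactate dehydrogenase is also released, but injured lung, liver and muscle contribute, and its slower clearance blurs the link with an eight-hour window. Bilirubin appears only after heme breakdown and depends heavily on liver function, cholestasis and transfusion. Its weak correlation therefore does not argue against pump hemolysis.

Could inaccurate model constants produce this ordering? Heuser's parameters may misestimate absolute damage, but Spearman correlation depends only on ranks, and all three markers are compared with the same predictions. A scaling error would leave the coefficients unchanged.

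The coefficients describe grid-cell medians, so they will look stronger than the relationships in individual samples. Provided the bootstrap intervals support the ordering, report free hemoglobin as the best marker of predicted pump damage, lactate dehydrogenase as supporting evidence and bilirubin as largely uninformative.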